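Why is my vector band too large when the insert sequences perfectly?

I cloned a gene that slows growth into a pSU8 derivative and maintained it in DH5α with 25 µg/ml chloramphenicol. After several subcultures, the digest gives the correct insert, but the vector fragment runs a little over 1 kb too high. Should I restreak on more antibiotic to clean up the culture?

Best answer: More chloramphenicol would probably enrich the larger plasmid. An intact insert with a backbone enlarged by 1.3 kb suggests that host IS10 has landed between the cat promoter and coding sequence. It is thought to help burdened cells resist the drug, and 25 µg/ml is enough to select it. IS10 has been reported in DH5α even though the genotype does not list it.

Run a PCR across the cat promoter, using your original DNA as the control, and sequence the product. Look for IS10 about 50 bp before the start codon, flanked by a 9 bp duplication.

If it is there, go back to unaffected DNA and retransform at about 10 µg/ml, keeping that concentration in all plates and broth. Check that it suppresses plasmid-free cells, and raise it only as needed. Lowering the dose will not repair an altered plasmid. Passage as little as possible, and consider a verified IS10-free host.

Dose comparisons are scarce and insertion remains possible, so keep sizing both fragments with enzymes that leave IS10 uncut.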